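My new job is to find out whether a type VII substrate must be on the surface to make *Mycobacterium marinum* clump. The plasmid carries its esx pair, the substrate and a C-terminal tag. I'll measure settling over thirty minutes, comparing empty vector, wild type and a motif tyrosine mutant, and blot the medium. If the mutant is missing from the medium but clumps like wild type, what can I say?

The inference would run from "I disabled it and nothing changed" to "it doesn't matter". That fails whenever a small lesion leaves enough function to do the job. An enzyme missing one of the cysteines that anchor its iron-sulfur cluster can work well after chemical rebuilding, probably because the weakened site refills, so a true anchor looks unnecessary.

My tyrosine is like that cysteine, and clumping is the activity that survives. If mutant protein still reaches the surface, I'd wrongly declare clumping independent of export.

So I could say only that it doesn't need detectable release. A motif mutation can empty the medium while leaving the Genapol-extractable pool about normal. This is unexplained and may not hold for my protein, so I'll extract the mutant and look. I'll also remove both esx genes from the plasmid, keeping the promoter and the substrate's ribosome-binding site. That strain should retain substrate in its cells, with none in medium or extract. Once blots confirm this and I've stained intact bacteria, I'll repeat the settling assay with it, adding an esx-only plasmid in case the pair itself causes clumping.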